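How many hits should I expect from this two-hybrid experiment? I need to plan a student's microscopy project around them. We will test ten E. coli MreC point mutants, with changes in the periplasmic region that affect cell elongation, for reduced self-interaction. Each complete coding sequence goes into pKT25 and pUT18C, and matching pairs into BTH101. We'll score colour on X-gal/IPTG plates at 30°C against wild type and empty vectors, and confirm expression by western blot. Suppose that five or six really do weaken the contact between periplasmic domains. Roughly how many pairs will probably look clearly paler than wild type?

A pair will look pale only if weakening the periplasmic contact lowers cAMP enough to show on X-gal. Topology should be no obstacle, since both vectors put the cyclase fragments on the cytoplasmic N terminus of MreC. Unstable mutants could give false hits, but the western blot should expose them.

The larger issue is what the fusions do once made. They are full-length E. coli proteins in their own host, so they can associate with native MreC and its partners, including MreD, PBP2 and RodZ. Two mutant molecules that bind each other poorly may still join the same assembly, bringing the cyclase fragments close enough to work. They also keep their transmembrane segments and whichever periplasmic contacts the substitution spares, while multicopy expression crowds them together in the membrane.

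The signal then reinforces itself. The cAMP produced stimulates the lac promoters driving both fusions, so a modest association generates more of the interacting proteins. Blue product also accumulates throughout incubation, letting weaker pairs catch up visually. A substitution could therefore disturb elongation and weaken the contact while leaving colony colour unchanged.

The best estimate is about one clearly paler pair out of ten, with zero to two plausible and none a very real possibility. The exact number is a judgement, but a yield well below five or six seems likely. The student's microscopy should be planned around all ten mutants, independently of colour. If the project needs them classified by self-interaction, the useful addition is to test the periplasmic domains alone as soluble fusions, away from their membrane partners, provided that the wild-type domain gives a signal in that form.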